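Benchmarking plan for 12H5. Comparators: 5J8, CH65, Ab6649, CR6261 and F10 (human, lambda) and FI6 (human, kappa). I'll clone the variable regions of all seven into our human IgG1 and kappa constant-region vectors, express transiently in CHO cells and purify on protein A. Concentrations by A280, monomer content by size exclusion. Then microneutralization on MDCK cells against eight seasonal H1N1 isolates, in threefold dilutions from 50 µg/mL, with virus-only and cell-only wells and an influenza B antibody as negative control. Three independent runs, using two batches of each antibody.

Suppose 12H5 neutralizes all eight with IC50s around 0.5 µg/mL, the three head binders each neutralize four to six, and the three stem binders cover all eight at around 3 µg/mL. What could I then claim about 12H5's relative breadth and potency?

I could claim that, on this panel and in a matched IgG1 format, 12H5 is broader than the three head binders, matches the coverage of the three stem binders, and is roughly sixfold more potent than those stem binders.

The breadth claim rests on eight of eight isolates against four to six, with neutralization defined as an IC50 below 50 µg/mL. The potency gap is between one and two threefold dilution steps, which fitted curves can resolve if it holds across three runs and both batches. For potency against the head binders, I'd compare IC50s on the isolates they do neutralize, since a narrower antibody can still be stronger on its own targets.

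Five comparators will have lambda variable domains on a kappa constant domain. Could that weaken them and flatter 12H5? The binding site lies in the variable domains, and such swaps usually preserve it, while size exclusion will reveal aggregation. The results would also argue against damage. FI6 keeps its native light chain class, yet CR6261 and F10 perform just as well, at an ordinary potency for stem antibodies. The head binders remain active and miss particular isolates, as expected from antigenic drift, and turning strong neutralization into none at 50 µg/mL would take a very large loss. The reformatting doesn't change the conclusion.

I'll report geometric mean IC50s with intervals for each isolate, describing the result as in vitro neutralization of these eight seasonal H1N1 viruses.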